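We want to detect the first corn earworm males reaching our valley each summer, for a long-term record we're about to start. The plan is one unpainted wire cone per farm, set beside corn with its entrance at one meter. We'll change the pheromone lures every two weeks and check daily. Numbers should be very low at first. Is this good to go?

Best answer: You will be reading empty traps as absence, using equipment that hardly shows against its background. Insects drawn in by smell may rely partly on vision to close the distance, and when only a few are around, losing some can turn a catch into a zero. With dull wire beside green corn, your arrival dates would tend to run late.

Male earworms seem to home on brightness as well as pheromone, despite flying at night. Put white cheesecloth around both cone and collector, attached separately, with the entrance and funnel clear. Yellow is also effective. Keep leaves from hiding the trap, and change dingy cloth. The improvement varies widely, so once moths are plentiful, measure it with several wrapped and bare pairs, exchanged nightly. Use the same wrapping every year, and tell the growers that spray thresholds from bare traps need recalibrating for yours.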